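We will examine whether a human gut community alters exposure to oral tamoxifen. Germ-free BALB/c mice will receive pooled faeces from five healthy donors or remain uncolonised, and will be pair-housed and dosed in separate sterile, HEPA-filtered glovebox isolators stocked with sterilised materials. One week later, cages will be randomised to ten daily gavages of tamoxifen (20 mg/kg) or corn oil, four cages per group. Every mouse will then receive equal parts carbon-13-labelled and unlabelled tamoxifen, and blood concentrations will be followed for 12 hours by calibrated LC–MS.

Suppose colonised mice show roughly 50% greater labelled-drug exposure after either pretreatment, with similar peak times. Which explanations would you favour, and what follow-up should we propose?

The label excludes carryover, and the consistency across pretreatments points to colonisation itself. Accidental contamination of the germ-free mice is unlikely in separate sterile isolators and would tend to shrink the difference, so it does not explain this increase. Similar peak times suggest a change in the amount absorbed or in elimination, rather than absorption speed.

I would favour greater enterohepatic recycling through bacterial β-glucuronidase, or better absorption through altered bile acids and gut physiology, with changed hepatic metabolism also possible. Propose oral versus intravenous dosing to separate bioavailability from clearance, measure tamoxifen glucuronides in bile and gut contents, and test whether a bacterial β-glucuronidase inhibitor narrows the exposure gap.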